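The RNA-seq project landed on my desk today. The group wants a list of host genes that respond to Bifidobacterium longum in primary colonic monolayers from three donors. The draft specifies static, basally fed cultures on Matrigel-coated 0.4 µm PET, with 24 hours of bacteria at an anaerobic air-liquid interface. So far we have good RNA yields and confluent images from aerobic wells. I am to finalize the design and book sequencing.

All our quality checks were aerobic. Once oxygen goes and bacteria arrive, this support can lose most of its epithelium, so my gene list could mainly describe injury and whichever cells survived. Deeper sequencing cannot repair that.

I will switch to 8 µm PET topped with a thin collagen film, without which the cells would never close over those pores. Anchoring takes 5 minutes of plasma, an hour in 5% aminopropyltriethoxysilane, a wash, 30 minutes in 1% glutaraldehyde, and air-drying. Each 12 mm mold then receives 200 µL of neutralized collagen I at 1 mg/mL. It gels for 30 minutes at 37 °C and dries for at least 5 hours at 40 °C. Rinsed films go onto oxygen-impermeable inserts for disinfection, rinsing, and a 1% Matrigel coat.

This support itself raises IL-8 severalfold, so each donor's comparison must use bacteria-free anaerobic wells on identical films. Little is known about donor variation. Before booking, I will rehearse the whole exposure on both supports for all three donors and check coverage from edge to edge.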